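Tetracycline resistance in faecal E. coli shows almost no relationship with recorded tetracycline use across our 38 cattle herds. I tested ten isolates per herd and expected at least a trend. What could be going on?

A weak relationship is plausible, because tetracycline resistance often persists long after use falls. I would consider these explanations in order:

- Persistence and co-selection can maintain resistance. Check co-resistance patterns, earlier use and total antimicrobial use.
- Sampling noise can hide a trend. Ten isolates give roughly ±30 percentage points at 50% prevalence, and 38 herds provide limited power.
- Age can swamp the effect, since young calves carry much more resistance. Stratify by age group.
- Records may miss medicated feed or milk replacer. Compare them with mill invoices and with veterinary prescriptions and sales, since premixes sold by vets bypass the mill and producers may not mention them.

First fit a binomial mixed model with a herd random effect, adjusting for age, and see whether the confidence interval excludes a meaningful effect. If it is inconclusive, sample more animals of one age and count colonies on agar with and without tetracycline.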